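Planning numbers inherit the traits of the subjects that supplied them. Applied to different subjects, they predict too much of whatever the originals had in abundance, and too little of what they lacked.

In fever research, a warming chamber adjusted for C57BL/6J mice drives the C58/J strain too hot. Extra heat from hyperactivity is a possible, untested explanation. The borrowed setting underestimates how far the body will rise above the surrounding air.

In anxiety research, drugs are judged by whether mice bury fewer marbles. Mothers kept with their litters scarcely bury any, so a group size calculated from ordinary mice assumes a signal that is missing. They must be tested away from the pups.

**Worked case**

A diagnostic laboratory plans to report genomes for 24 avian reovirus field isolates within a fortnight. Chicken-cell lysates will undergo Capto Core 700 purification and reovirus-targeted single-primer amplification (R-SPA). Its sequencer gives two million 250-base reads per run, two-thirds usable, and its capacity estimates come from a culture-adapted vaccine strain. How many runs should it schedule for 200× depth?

The timetable rests on a rate from subjects other than those being tested, and will reflect their advantages. The vaccine strain stands where the standard mice did, and viral share replaces body temperature or burying. At roughly half viral, one run seems ample, and the deadline would be missed.

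With this preparation, field isolates typically give 1–5% viral reads; higher titer possibly explains the adapted strain's advantage. At 2%, the batch needs about seventeen runs. As with the nursing mice, the procedure itself should change. Depleting host rRNA usually lifts the share above 50% and should be routine. Hybridize probes to chicken 18S, 28S and mitochondrial RNAs, digest with RNase H and then DNase I, and bead-purify before reverse transcription. A cautious 10% requires 280,000 reads per isolate, so schedule four runs of six.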